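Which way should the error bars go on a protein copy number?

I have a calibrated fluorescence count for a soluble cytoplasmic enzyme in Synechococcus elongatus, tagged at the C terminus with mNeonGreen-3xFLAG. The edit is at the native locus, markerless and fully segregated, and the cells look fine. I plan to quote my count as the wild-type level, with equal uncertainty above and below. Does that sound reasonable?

You counted tagged cells but are describing untagged ones, and that difference has a likely direction. With this tag in S. elongatus, expect about half the protein to be missing, however clean the edit. Move the center of your estimate first: divide the count by a tagged-to-wild-type ratio of 0.5. Widening the bars around the original number leaves it biased low. The factor is tentative, so keep generous limits that include no loss. Mass spectrometry of native peptides in both strains, grown together, will give your actual ratio.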